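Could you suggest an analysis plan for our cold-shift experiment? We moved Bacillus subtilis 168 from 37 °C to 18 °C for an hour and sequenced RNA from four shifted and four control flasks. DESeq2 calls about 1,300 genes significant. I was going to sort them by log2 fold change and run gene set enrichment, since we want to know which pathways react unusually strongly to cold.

That ordering favors genes that swing widely under almost any condition, such as the general stress regulon, and buries tightly controlled metabolic genes. Remove this general variability, called transcriptional plasticity (TP), before ranking.

1. Gather several hundred B. subtilis RNA-seq samples from diverse conditions. Filter out short or poorly detected genes and sparse samples, then normalize to reads per kilobase per million (RPKM).
2. Fit each gene's standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). TP is the residual plus the average fitted value.
3. For your significant genes, fit log10|LFC| against log10(TP), where LFC is log2 fold change. Use span 0.5, treating induced and repressed genes separately.
4. Score genes as sign(LFC) × (10^e + 10^m), where e is the residual and m is that direction's mean fitted value.
5. Run enrichment on these scores and on the same genes' LFC.

TP should correlate positively with |LFC| but hardly at all with absolute score. Report Wald ranking too, since neither is known to be better, and confirm new pathways independently.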